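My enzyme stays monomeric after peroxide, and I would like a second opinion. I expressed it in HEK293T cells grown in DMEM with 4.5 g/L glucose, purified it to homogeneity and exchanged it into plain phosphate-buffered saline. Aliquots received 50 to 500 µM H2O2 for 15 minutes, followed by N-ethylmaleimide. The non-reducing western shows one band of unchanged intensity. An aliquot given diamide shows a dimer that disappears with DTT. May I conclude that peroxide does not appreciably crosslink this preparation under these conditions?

The oxidant was added after purification, so the enzyme met it with no cellular reducing machinery present. Your straightforward reading is sound.

Culture glucose becomes a concern when living cells receive the peroxide. In that setting, growth at 4.5 g/L can mask some disulfides, probably because glucose metabolism provides NADPH to the thioredoxin and glutathione pathways. Your tube has neither those pathways nor an NADPH supply. Nothing is there to remove newly formed bonds, and regrowing the producer cells with less glucose would serve no purpose.

The reversible diamide dimer tells you that the preparation has available thiols and that your antibody recognizes the linked form. The steady monomer intensity also argues against substantial loss into aggregates that never entered the gel.

Go ahead and report no detectable disulfide-linked oligomers, giving the protein concentration, pH, temperature, doses and exposure time. Limit the conclusion to the isolated enzyme. This assay does not address bonds to partners inside cells, or oxidation that leaves mobility unchanged.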